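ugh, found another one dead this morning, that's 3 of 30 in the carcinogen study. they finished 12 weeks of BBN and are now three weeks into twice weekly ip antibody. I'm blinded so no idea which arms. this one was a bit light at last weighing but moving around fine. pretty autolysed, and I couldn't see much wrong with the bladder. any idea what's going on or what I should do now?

My first suspect is the antibody dosing, with hidden BBN disease close behind, though an autolysed carcass can't settle it. The quickest check is to line up all three deaths against injection dates and weights.

1. Antibody reaction. Death within hours of a dose suggests anaphylaxis, which can emerge after repeated injections, especially of rat antibodies, including isotype controls. Dose in the morning and watch for an hour for cooling, collapse or labored breathing. If it happens, discuss antihistamine pretreatment across all arms, fewer doses or a murinized antibody.
2. Urinary obstruction or upper tract tumor. Gradual weight loss unrelated to dosing points here, and this mouse being light fits. Disease progresses after BBN stops and can affect the renal pelvis or ureters with a normal-looking bladder. If these are BALB/c females, check this first, as they are prone to invasive tumors there. Palpate flanks, check blood urea or scan kidneys in light mice, and cull affected animals early.
3. Injection injury or contamination. Bleeding kills quickly, while peritonitis usually takes one to three days. Look for abdominal clots, fibrin or adhesions. Use fresh, low-endotoxin aliquots and a new 27 to 30 gauge needle per mouse, and have someone check technique.

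Today, bisect this mouse's kidneys and fix them with the ureters, bladder, heart, lungs and liver. Hydronephrosis and sizable tumors often remain recognizable despite autolysis. Recheck the earlier two if you kept them.

Call the vet before the next dose and report the deaths as your protocol requires. Have the vet or code holder check the arms so you stay blinded. All three in one active arm would raise concern about drug toxicity, though it could be chance. I'd hold dosing for their review if the deaths cluster by arm or follow injections.

Meanwhile, weigh daily, check twice daily and agree on earlier endpoints, such as 15% loss, hunching or feeling cold. If the cause remains unclear, blood and a fresh necropsy from the next sick mouse are your best chance. Keep all three deaths in the analysis.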